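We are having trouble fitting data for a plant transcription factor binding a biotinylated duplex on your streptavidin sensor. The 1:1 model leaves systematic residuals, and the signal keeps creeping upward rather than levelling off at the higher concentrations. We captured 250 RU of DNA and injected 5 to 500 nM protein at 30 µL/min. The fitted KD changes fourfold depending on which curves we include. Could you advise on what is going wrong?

The likeliest cause is weak nonspecific binding or protein self-association on top of the specific interaction, which would explain both the creep and the shifting KD. Please treat the current values as provisional.

1. Check for excess binding first. For one site, the expected maximum is roughly 250 RU multiplied by the protein-to-DNA mass ratio, using the dimer mass if appropriate. If you exceed this, try 200 to 300 mM NaCl, 0.05% Tween 20 and 10 to 50 µg/mL poly(dI-dC). Salt and competitor can alter the apparent KD.
2. Inspect the unsubtracted reference trace. Creep there suggests sticking to the surface or aggregation. Use freshly gel-filtered protein with 0.1 mg/mL BSA, plus 0.5 mM TCEP if it has cysteines.
3. Test for mass transport limitation, which is plausible at 250 RU, by comparing 30 and 90 µL/min. If the curves differ, lower the DNA density.

For the next run, we suggest capturing 25 to 50 RU, with a matched scrambled duplex as the reference. Inject a twofold series from about 1 to 100 nM at 60 µL/min, including buffer blanks and a repeated concentration, and confirm that regeneration restores the baseline.

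If residuals persist but the curves plateau, use a steady-state fit, extending the range to approach saturation. A more complex kinetic model could simply conceal the artefact.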